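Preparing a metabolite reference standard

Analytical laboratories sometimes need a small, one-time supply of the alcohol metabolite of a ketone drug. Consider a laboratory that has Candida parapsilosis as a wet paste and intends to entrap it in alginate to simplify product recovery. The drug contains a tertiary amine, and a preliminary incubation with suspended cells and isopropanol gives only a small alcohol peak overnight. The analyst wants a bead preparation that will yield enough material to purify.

Most workers would set the alginate with calcium and reject zinc as toxic, but that habit can cost considerable conversion. Fresh zinc beads of this yeast can reduce slow ketones substantially further, even after a long cure and with amine-bearing substrates. They lose their advantage after roughly three uses. Zinc is therefore the first choice for a one-time preparation, and calcium for prolonged recycling.

The mechanism is unproven. The yeast's carbonyl reductase is a zinc enzyme, although the gels may also differ in permeability. Since that enzyme can regenerate NADH from isopropanol, cell survival may matter little.

1. Dissolve 0.8 g sodium alginate in 40 mL water at 50 °C and allow it to cool.
2. Prepare the equivalent of 4 g lyophilized cells in 20 mL water. For paste, divide 4 g by the measured dry fraction and subtract the water it carries from the 20 mL. This substitution is untested, so begin with small reactions.
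3. Stir the cells and alginate together for an hour.
4. Drip half into chilled 2% w/v zinc chloride and half into chilled 2% w/v calcium chloride, forming beads 1.5–2 mm across.
5. Leave them to cure for 12 hours, and rinse three times in 50 mM Tris at pH 7.5.
6. Use 0.3 g beads per mL of 25 mM Tris at pH 7.0, with 10 mM ketone and 4% v/v isopropanol, and shake at 30 °C.
7. Run free cells at identical biomass and ketone concentration, since otherwise a gain cannot be attributed to entrapment.
8. Determine conversion at 2, 4, 8 and 24 hours, and verify enantiomeric excess before enlarging the better reaction.

Keep the calcium control, because the recipe is unoptimized and rests on one strain with little replication. The ranking may differ for zinc-independent reductases or for regeneration with glucose, which depends more on intact metabolism.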